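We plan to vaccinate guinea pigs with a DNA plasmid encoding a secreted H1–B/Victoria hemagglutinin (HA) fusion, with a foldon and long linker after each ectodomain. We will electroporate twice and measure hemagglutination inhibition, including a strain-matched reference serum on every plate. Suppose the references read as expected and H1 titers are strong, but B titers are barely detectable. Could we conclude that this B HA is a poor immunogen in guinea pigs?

An insensitive B assay would be the obvious suspect, but normal reference titers would answer that.

The difficulty is that each antigen is tested in just one place in the chain, so its identity and its location cannot be separated. A domain that works well in front may work badly behind a partner, probably because its own starting end matters for assembly.

Your B HA sits behind H1. With mRNA fusions in mice, an upstream antigen can weaken the B response despite flanking foldons and long linkers, whereas influenza A HAs remain immunogenic downstream. That rests on one B strain and no established mechanism, so for your system it is only a suspicion. It would, however, produce exactly the pattern you describe, and you might discard a good antigen.

Build the vaccine with B HA directly after the signal peptide and H1 second, keeping the foldons and reserving the C-terminus for later additions. Confirm full-length secretion, then compare it with your present order and with separately encoded HAs, measuring both strains. If location is responsible, B titers should recover when B leads or stands alone. Only if they stay low in those groups should you begin to blame the antigen.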